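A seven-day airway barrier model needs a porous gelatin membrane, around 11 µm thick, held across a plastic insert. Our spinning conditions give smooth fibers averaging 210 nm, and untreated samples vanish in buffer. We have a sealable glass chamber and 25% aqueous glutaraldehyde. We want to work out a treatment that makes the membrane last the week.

The usual approach is to frame the bare mat and suspend it over the solution, but a frame does nothing about humidity. Two things reach the fibers: aldehyde, which fixes their shape, and water, which swells and merges them. The final micrograph records both effects. Weakening the treatment leaves too few crosslinks for culture, so it makes sense to keep the aldehyde and give the water somewhere else to go.

That calls for a much thicker absorbent layer that can later be removed. Spin about 175 µm of polyvinylpyrrolidone (PVP), then deposit your gelatin directly onto it. Working in a hood, expose the pair in the closed chamber for 90 minutes at room temperature. You might expect the softening PVP to engulf the gelatin, yet it becomes a film underneath while the gelatin fibers keep their width.

Clamp the dry stack with gelatin toward the cells, soak away the PVP, quench for four hours in 2 M glycine, wash twice in buffered saline, and equilibrate in medium. The moisture argument remains unproven, so compare fiber widths against gelatin exposed alone.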